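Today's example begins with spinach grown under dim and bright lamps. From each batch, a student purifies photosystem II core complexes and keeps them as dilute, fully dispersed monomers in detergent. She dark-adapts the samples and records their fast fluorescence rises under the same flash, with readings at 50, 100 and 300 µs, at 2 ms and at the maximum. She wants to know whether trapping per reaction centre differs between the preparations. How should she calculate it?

With leaves from those two lamps, we would have to be careful. The JIP-test assumes independent photosystems, but in a membrane a closed centre can hand excitation to an open neighbour. That flattens the early rise and makes trapping look too small. Growth light can change this connectivity, so for leaves we would estimate each trace's curvature constant C and also compare fluxes multiplied by 1 + C.

Now look at what is in her cuvette. Each particle has one reaction centre, and the particles are much too far apart to exchange excitation. Whatever connections existed in the leaf are gone, and the usual calculation applies.

Call the 2 ms reading FJ and the maximum Fm. She takes VJ = (FJ − F50)/(Fm − F50), then the initial slope M0 = 4(F300 − F50)/(Fm − F50), and finally TR/RC = M0/VJ. She compares those values across independent preparations with no connectivity correction. Her conclusion, of course, describes the purified complexes only.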